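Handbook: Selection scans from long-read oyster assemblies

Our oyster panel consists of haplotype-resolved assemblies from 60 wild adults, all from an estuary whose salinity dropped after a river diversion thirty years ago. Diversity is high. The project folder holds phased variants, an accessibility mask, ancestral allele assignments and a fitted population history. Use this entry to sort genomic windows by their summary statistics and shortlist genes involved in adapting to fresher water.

1. Add partial hard, partial soft and their two linked classes to the usual hard, soft, hard-linked, soft-linked and neutral classes. This matters most, because favored alleles may still be spreading. A model shown only completed sweeps usually labels a centered partial hard sweep as linked, and seldom as soft, so the gene drops off the shortlist.
2. Simulate about 2,000 regions per class under the fitted history. Use 11 subwindows, with selection in the middle or, for linked classes, a random flank, to teach position.
3. Stop partial sweeps uniformly between 0.20 and 0.99, and start soft sweeps at up to 0.20, since the true frequencies are unknown.
4. Apply our mask and estimated mispolarization rate so that simulations share the data's flaws.
5. Calculate diversity, frequency-spectrum, linkage, iHS and SAFE summaries, since iHS alone localizes poorly. Normalize each across subwindows, group related rows and train a convolutional network.
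6. Compare held-out confusion matrices with a five-class model, because experience elsewhere is mixed. Most partial hard sweeps should now be recovered, with the original classes barely affected.
7. Review candidates for balancing selection and introgression, which can produce similar calls.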